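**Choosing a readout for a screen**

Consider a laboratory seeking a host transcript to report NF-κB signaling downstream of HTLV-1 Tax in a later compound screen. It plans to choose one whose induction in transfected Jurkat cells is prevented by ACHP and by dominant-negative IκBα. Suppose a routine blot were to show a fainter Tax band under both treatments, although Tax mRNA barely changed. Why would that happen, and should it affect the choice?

NF-κB activity stabilizes Tax, and in transfected Jurkat cells blockade accelerates its decay. Protein levels fall even when the promoter driving Tax is independent of NF-κB. How much of the fall comes from faster decay is unknown, and slower synthesis may play a part.

A transcript suppressed by both treatments might therefore merely track Tax abundance, making it a misleading readout for the pathway.

Since outcomes differ from one laboratory to another, first confirm the loss locally. Quantify Tax against a loading control, within the blot's linear range, in three independent experiments. Use the cultures that supply the RNA, and establish that they are viable and inhibited.

If the loss recurs, a sensible option to test is comparison at equal Tax protein. Reduce the Tax plasmid stepwise in untreated cells, keep total DNA unchanged, and verify similar frequencies of expressing cells. Plot each candidate's induction against measured Tax. Set aside candidates that are barely induced at the matched level, or whose blocked samples lie on the curve. A position well below it favors an added NF-κB contribution without ruling out stress or off-target action. Take those candidates forward for validation.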